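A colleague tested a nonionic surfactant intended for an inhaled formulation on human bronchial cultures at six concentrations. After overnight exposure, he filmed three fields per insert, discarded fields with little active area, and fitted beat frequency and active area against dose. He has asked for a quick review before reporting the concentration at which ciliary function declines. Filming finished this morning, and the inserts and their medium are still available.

The fits should wait until he knows which cultures survived. His area filter shares its pixel signal with frequency, so destroyed epithelium can look active on both and conceal toxicity.

Today he should measure lactate dehydrogenase release, resistance and resazurin on those inserts. Where blank-corrected viability is under 50% of matched vehicle and enzyme leakage or barrier collapse corroborates it, he should report cytotoxicity and omit the insert from both fits, whatever its video shows. This threshold is only a proposal. He should verify it histologically and see whether 30%, 70% or no cutoff changes his conclusion.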